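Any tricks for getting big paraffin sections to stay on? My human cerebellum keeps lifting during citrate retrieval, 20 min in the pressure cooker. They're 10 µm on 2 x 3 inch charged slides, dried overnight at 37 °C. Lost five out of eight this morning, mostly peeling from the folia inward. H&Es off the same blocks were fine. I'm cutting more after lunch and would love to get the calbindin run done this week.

My best bet is that the sections need a proper bake and gentler retrieval. Drying at 37 °C is enough for H&E, but large sections trap water underneath, and a pressure cooker finds every weak spot.

This afternoon, cut at 5 to 6 µm if your analysis allows, since thinner sections hold much better. Use a fresh box of charged slides and a clean distilled water bath at 40 to 45 °C, with no gelatin or other adhesive, which can mask the charge. Let the folia flatten fully, then drain the slides upright until no water remains under the wax. Dry overnight at 37 °C as usual, and bake for one to two hours at 60 °C before dewaxing.

Swap the pressure cooker for citrate in a water bath or steamer at about 95 °C for 20 to 30 minutes. Let the slides cool in the buffer for another 30, and wash gently, never squirting the tissue. Calbindin is abundant in Purkinje cells, so you can usually afford milder retrieval. Stay at pH 6, because high pH buffers tend to lift more.

Try two spare slides tomorrow before committing the batch, one at 95 °C and one overnight at 60 to 70 °C in a tightly covered jar. Stain both and use whichever stays intact with well-filled Purkinje dendrites. If you have uncooked slides left from the last batch, bake those and start the comparison today.

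If both lift, try another slide lot or freshly APES-coated slides. If losses follow particular blocks, especially ones with soft or sunken faces, suspect incomplete processing, which may need reinfiltration. It is also worth including a slide with no retrieval and an overnight primary at 4 °C, as some calbindin antibodies work well enough that way to skip the heat entirely.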